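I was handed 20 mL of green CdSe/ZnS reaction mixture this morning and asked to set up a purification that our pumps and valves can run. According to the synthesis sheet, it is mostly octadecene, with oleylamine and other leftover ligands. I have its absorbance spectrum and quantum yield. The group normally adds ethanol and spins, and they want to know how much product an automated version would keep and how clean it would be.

I should load this crude with methanol onto hydrophobic beads and save ethanol for a brief last wash. Copying our centrifuge recipe is tempting, but ethanol flocs will not stick on their own. Under methanol, the oil remains a second liquid and spreads over the beads, taking the dots with it.

I will first shake crude and beads with each candidate solvent under ultraviolet light. I want glowing beads, with no loose flocs or floating droplets.

Next I will pack a 24 mL column with nonporous, octadecyl-silanized glass beads of 70–110 μm. A dye pulse will give me VE, the volume that carries out 99.5% of the integrated signal.

After conditioning with methanol, I will feed 2 mL of crude together with methanol at no more than 10 mL/min. The fluorescent band should stay within three quarters of the bed. If dots break through, I will check wetting and load less.

Then I will wash with about 2 VE of methanol, followed by about 0.5 VE of ethanol. Ethanol pulls out oil and ligands more effectively, so I must shorten that step if dots start leaving. I will elute with hexane and collect whatever fluoresces.

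My recovery will be product absorbance times volume divided by feed absorbance times volume, using first-exciton peaks corrected for dilution. For removal, I will evaporate the waste, dry the residue overnight at 100 °C, and divide its mass by the crude mass. I also need the quantum yield and gas chromatography for remaining ligands.

I can hope to keep about four fifths of the dots and shed a similar share of the mass. Those expectations rest on a single formulation, so I will run repeats on ours. I should tell the group that a ten-minute cycle does about as much as one precipitation and spin, with similar solvent use. What we gain is automation.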